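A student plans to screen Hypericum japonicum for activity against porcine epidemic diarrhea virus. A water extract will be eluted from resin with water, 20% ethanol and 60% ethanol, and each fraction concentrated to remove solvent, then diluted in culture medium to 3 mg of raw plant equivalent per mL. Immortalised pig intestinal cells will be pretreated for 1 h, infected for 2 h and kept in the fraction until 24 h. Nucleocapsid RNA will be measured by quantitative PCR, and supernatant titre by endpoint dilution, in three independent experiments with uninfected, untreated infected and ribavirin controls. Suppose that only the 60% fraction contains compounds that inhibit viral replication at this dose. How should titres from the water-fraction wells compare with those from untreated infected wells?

Endpoint dilution responds to infectious virus in the supernatant, so it falls whenever fewer particles are made, fewer survive, or the indicator cells fail to reveal them. The question is whether the water fraction could do any of that without containing a replication inhibitor. It will mostly hold what the resin doesn't retain: sugars, polysaccharides, salts, amino acids and small organic acids.

The first possibility is that this material stresses the cells, which then make less virus. However, 3 mg/mL refers to raw plant. With a rough extraction yield of 10 to 20%, the entire extract would supply only 0.3 to 0.6 mg/mL, and the water fraction less. That adds a few milliosmoles per litre to medium at about 300, and the buffer should absorb the acids. Substantial osmotic or pH damage would probably need many times that dose, and this fraction has no eluting ethanol to leave behind.

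The second is interference outside the cell. Tannins could bind virions or the trypsin commonly used to support this virus, and polysaccharides could hinder attachment. But polyphenols should largely stay on the resin until the ethanol steps, and there is no particular reason to expect potent entry-blocking polysaccharides here. Carryover into the titration is a smaller worry still, since the endpoint usually lies several tenfold dilutions beyond the original supernatant. These effects would need to shift the titre by roughly half a log to stand out from ordinary assay scatter, which seems unlikely.

You should therefore expect the water-fraction titres to be about the same as those of untreated infected wells, within assay variation, with similar nucleocapsid RNA levels. The clear reductions should appear with the 60% fraction and ribavirin.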